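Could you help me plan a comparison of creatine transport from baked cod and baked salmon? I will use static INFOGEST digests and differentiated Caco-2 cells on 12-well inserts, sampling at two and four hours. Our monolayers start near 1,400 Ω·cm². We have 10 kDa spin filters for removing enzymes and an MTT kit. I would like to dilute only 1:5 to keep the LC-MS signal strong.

Order 3 kDa filters and start at 1:10. Although 10 kDa removes intact enzymes, its filtrate can sharply lower transepithelial electrical resistance (TEER) even at 1:10. MTT usually stays normal, so you could mistake leakage for absorption.

1. Digest water alongside both fish, and treat all three identically.
2. Centrifuge the finished intestinal digests at 4,500 × g for 10 minutes at 4°C.
3. Spin the supernatants through 3 kDa membranes at 4,000 × g for 60 minutes at 4°C. Measure creatine before and after to check recovery.
4. Pass the filtrates through 0.22 µm filters and store them at −80°C.
5. Dilute 1:10 in serum-free, phenol red-free DMEM. If DMEM interferes with your assay, revalidate the barrier in any simpler buffer, especially one low in calcium.
6. Wash the monolayers and pilot each digest at both two and four hours. Read TEER immediately before and after exposure, including medium-only wells, because washing itself shifts resistance.
7. Calculate normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before). Require this and MTT viability each to reach 80% of control.
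8. Dilute further after any failure. If water fails, suspect leftover digestive fluid components. If only fish fails, suspect compounds released from it.
9. Run the transport comparison at a dilution that both fish pass.

Tolerance of 1:5 depends on the food, so use it only if it passes the same pilot. Take particular care with salmon, since oily fish may fail even at 1:10, and a pass at four hours does not guarantee one at two. Centrifugation or snap-freezing alone would cost more signal, as they typically need around 1:40.

These dilutions rest on limited evidence, and results elsewhere are mixed. Let your pilot decide the final conditions.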